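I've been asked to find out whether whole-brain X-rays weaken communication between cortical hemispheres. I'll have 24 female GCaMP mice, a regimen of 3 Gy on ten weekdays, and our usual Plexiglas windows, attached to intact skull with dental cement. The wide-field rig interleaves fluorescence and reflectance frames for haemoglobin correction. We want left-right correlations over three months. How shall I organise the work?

Changes in blood absorption are the obvious worry, but the reflectance frames let me correct for those.

What else would the beam hit? If I start with a baseline, part of my optical system will sit through every treatment. Anything that impairs the route from event to detector can look like less of the event. I'm reminded of luminescent DNA damage sensors, which go dim in strong peroxide even though the damage signal is present, possibly because oxidation disrupts light production.

My vulnerable component is the window. Acrylic's reputation for tolerating radiation doesn't cover the cemented assembly, whose optical quality can decline over this course. The evidence is slight, and nobody knows the mechanism. Still, noisier traces pull correlations towards zero, so I could report disconnected hemispheres when I merely had a poorer view. Baselines would predate the damage and shams would escape it.

So I'll irradiate first, implant afterwards, and give up the within-mouse baseline. I'll randomise twelve age-matched mice to radiation and twelve to anaesthesia alone. Both cohorts will get windows about 7–14 days after the final fraction, though that interval is unvalidated, so scalp condition and weight will decide. After recovery and a week of head-fixation training, I'll compare cohorts around days 28, 56 and 84, logging raw brightness and vessel sharpness at fixed settings each time.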